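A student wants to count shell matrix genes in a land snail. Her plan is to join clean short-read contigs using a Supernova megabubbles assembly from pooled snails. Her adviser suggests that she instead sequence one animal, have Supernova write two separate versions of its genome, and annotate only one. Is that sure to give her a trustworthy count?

**1. What does her original plan risk?**

It risks counting false copies. With SSPACE-LongRead, a pooled megabubbles guide can leave most BUSCO genes duplicated and inflate length and gene counts, despite clean contigs. This is known from one weevil species, and its extent in snails may differ.

**2. Will the advice work?**

Yes, for reducing duplication. With one individual's reads, a single pseudohap2 file has far less duplication than megabubbles and preserves BUSCO completeness. It does not guarantee a correct count, because allelic copies can survive, and in some species about a tenth of BUSCOs stay duplicated. The preference for one animal over a pool has no matched comparison behind it.

**3. What should she do before counting?**

She should take that pseudo-haplotype as her assembly and inspect it for duplicated BUSCOs, half-depth regions, and length beyond the snail's own k-mer size estimate. If these point to allelic copies, she should run Purge Haplotigs and inspect it again, as she should after any scaffolding. Once duplication is low and the length fits, she can count.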